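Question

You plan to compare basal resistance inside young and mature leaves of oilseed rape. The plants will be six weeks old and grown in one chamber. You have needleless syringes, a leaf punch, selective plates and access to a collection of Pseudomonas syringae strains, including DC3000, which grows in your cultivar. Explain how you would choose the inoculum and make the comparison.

Model answer

The inoculum will be a measuring instrument that works directly on living defenses. Instruments of that sort can alter every group, leaving no undisturbed reference. For example, a fluorescent sensor that binds the membrane lipid PI3P also withholds it from the cell. The central recycling compartment disperses, although normal cargo release suggests that all is well.

A fully virulent strain might similarly neutralize the defenses that distinguish the leaves. The age difference would then read too small, and unequal leaves could be declared equally resistant.

This can happen in Arabidopsis, where wild-type DC3000 grows equally in young and mature leaves but a coronatine-deficient mutant favors the young. Coronatine probably masks the difference by inhibiting salicylic acid defenses within the leaf, so bypassing stomata is no protection. Published experience is mixed, and oilseed rape needs its own test.

I would therefore infiltrate an existing coronatine-deficient strain as the primary comparison, with its parent alongside. After piloting the dose from OD600 0.0002, I would verify equal delivery and count at 48 hours in three independent experiments. I would calculate young minus mature log counts for each strain, and test whether those differences differ.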